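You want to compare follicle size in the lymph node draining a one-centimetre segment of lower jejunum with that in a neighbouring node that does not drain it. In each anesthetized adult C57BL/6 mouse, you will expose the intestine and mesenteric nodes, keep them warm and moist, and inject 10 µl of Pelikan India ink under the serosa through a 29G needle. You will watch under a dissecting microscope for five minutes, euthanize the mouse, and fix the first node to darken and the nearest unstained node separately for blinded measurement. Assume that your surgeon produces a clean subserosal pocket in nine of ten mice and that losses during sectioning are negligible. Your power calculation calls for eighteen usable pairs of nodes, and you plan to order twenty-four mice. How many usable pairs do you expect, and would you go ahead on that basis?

Nine clean pockets in ten would give me 21 or 22 successful injections from twenty-four mice, comfortably above eighteen. Sectioning costs almost nothing, and five minutes is too short for ink to change follicle size. But a pair is usable only if ink leaves the pocket, enters a lymphatic and visibly darkens a node before I stop watching. The surgeon's success rate says nothing about those steps.

How readily will this tracer make that journey? Soluble dyes enter lymphatics quickly, whereas India ink is a suspension of carbon particles that can clump and lodge in tissue, which is why it makes a lasting tattoo in the bowel wall. Carbon does reach nodes, and injection pressure may drive some straight into a lymphatic, but the rest moves slowly, partly inside phagocytes. Keeping the gut warm and moist helps, although anesthesia and handling still depress the movements that propel lymph. A perfect black pocket could sit beside an entirely pale chain of nodes at five minutes.

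My margin for that is thin. I need visible drainage after about 83% of clean injections merely to average eighteen pairs, and if half drain in time I get about eleven. Slow transport also weakens the pairs I do collect, because the nearest pale node might drain the same segment and simply not have darkened yet. That would tend to shrink any real difference in follicle size, and blinding would not correct it. Ordering more animals would leave this mislabelling untouched.

I therefore expect fewer than eighteen usable pairs, possibly very few. I cannot give a trustworthy number without the five-minute staining rate, and the ink may do better than I fear, but 21 or 22 assumes that it never fails.

I would hold the order and first try the exact procedure in about four mice, scoring nodes at five minutes and continuing to watch under anesthesia to thirty. Unless one node darkens promptly and its neighbour stays pale, I would change the tracer before committing the cohort.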